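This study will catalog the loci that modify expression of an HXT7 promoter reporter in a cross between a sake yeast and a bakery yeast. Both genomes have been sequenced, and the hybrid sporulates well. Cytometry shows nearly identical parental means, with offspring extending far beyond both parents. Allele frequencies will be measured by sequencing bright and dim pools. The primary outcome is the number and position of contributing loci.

Offspring exceeding both parents suggest opposing alleles, which can mask each other when linked. We will therefore follow the first sporulation with two cycles of random mating and sporulation in large, unselected populations, then sort the 5% tails of size-corrected fluorescence. Any delay will be absorbed by omitting repeat sorts, which chiefly amplify what recombination has uncovered. All three meioses will be retained.

Because the benefit has been inconsistent across laboratories, we will compare peak counts and widths with identically sorted first-generation spores at the same false discovery rate.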